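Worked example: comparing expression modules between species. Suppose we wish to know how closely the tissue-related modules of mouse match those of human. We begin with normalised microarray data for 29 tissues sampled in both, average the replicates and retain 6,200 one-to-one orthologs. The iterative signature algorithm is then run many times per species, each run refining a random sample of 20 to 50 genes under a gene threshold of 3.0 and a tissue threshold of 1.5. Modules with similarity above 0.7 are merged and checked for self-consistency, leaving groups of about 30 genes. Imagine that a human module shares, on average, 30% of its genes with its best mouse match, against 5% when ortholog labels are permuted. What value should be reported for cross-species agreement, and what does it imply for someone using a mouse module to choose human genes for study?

The direct reading is 30% agreement, six times the permuted baseline. Might that depend on exactly which genes were included? It would if modules rested on a few influential genes. Here, however, each reflects a tissue pattern shared by about 30 genes, recovered from random starts and checked for self-consistency. Dropping a modest fraction would remove some members and shift borderline ones, but leave the patterns and average overlap much the same.

We therefore report 30% against 5% by chance, or about nine shared genes per module against one or two. A mouse module supplies usefully enriched candidates, but roughly two-thirds will fall outside the matching human module, so confirm each in human expression data.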